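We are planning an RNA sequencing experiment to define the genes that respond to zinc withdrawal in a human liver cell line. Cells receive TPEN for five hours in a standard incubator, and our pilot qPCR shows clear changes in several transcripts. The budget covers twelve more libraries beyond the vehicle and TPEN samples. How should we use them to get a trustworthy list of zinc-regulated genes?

Most people would add zinc-loaded TPEN and keep the genes that return to baseline. Copper-responsive genes can pass that filter too. With oxygen present, TPEN strips tightly bound Cu(I) by trapping it as Cu(II), and zinc loading also prevents this.

Use the libraries for PSP-2, a cell-permeant Cu(I)-selective chelator, and PSP-2 preloaded with equimolar Cu(I). Pilot viability, then treat alongside vehicle and TPEN. Responses reproduced by PSP-2 and lost with copper loading implicate copper. TPEN-only responses remain zinc candidates, provided PSP-2 demonstrably lowered copper, though manganese and iron remain possible.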